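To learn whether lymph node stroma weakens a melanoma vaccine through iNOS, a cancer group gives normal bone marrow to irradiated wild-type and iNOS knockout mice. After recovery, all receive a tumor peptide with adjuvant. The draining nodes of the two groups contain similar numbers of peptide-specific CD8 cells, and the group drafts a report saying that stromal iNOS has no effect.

**1. Why might similar counts conceal an effect?**

The count depends on how many precursors a node collects and how much each expands. Knockout hosts can lose lymphocyte trapping after irradiation, even though untreated knockouts retain it. Fewer precursors expanding more freely could yield an unchanged total, or even a lower one. This defect is thinly documented and needs checking in a vaccine setting.

**2. What should the group add and calculate?**

It needs unvaccinated chimeras of each type, plus vaccinated and unvaccinated unirradiated mice of both genotypes. Using identical node sets, it should divide vaccinated by unvaccinated geometric mean cellularity within each group, then repeat for bystander lymphocytes. The group-by-vaccination interaction on log counts, with confidence intervals, shows whether swelling differs.

**3. Suppose only the knockout chimeras have a ratio near one. What belongs in the report?**

It should state that trapping failed and the stromal effect remains undetermined. Expressing the cells as percentages would not undo unequal priming. Deleting the gene selectively in stroma, without irradiation, would be a better test.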